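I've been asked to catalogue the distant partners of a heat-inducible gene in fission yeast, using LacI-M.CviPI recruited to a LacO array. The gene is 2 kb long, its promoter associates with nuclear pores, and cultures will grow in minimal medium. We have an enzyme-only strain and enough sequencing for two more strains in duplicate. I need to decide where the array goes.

My instinct is to put it right by the promoter, but that would mount the detector next to a point of attachment. Anything that records by touch can list only what it reaches, and a short leash leaves most of the room unvisited. Here the pore would hold the leash, and the intervening chromatin would set its length. I could end up calling a well-connected gene isolated.

In budding yeast, arrays within about 3 kb of a pore attachment site find several-fold to over tenfold fewer distant contacts than arrays at 6–9 kb, probably because they move less. Local contacts hold steady, so good methylation around the array would give me no warning. For fission yeast this is only a suspicion, and the distances may differ.

I'll use the two strains to find out. The discovery array goes 7–9 kb from the promoter, after I check both directions for other pore sites, and the second goes at 2–3 kb. Both get the same repeats, induction and depth, and are scored against the enzyme-only strain. If placement matters, the outer array should find many more distant partners with similar local signal. Until I've seen that comparison, I won't read a short list from the inner one as a property of the gene.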